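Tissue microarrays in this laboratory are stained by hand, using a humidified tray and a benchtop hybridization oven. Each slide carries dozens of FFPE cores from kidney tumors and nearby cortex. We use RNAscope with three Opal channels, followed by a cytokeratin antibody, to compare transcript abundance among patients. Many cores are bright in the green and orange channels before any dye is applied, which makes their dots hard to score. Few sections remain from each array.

Photobleach these arrays between amplification and detection. This timing rests on limited, qualitative experience with automated staining. Manual staining uses the same amplification chemistry, so it should carry over, but step 1 is required.

1. Rehearse the procedure on expendable tissue, because some signal may be lost. Stain adjacent sections for PPIB or POLR2A and for dapB, with and without bleaching, and hold the imaging settings constant. Proceed if background decreases, positive spots per cell are maintained and dapB is essentially clean. If counts decrease, cut the bleaching time without moving the step. If untreated spots are easy to score, leave the bleach out.
2. Give the array its ordinary pretreatment, including the kit's peroxide block, retrieval and protease. Do not add the alkaline bleach here. Although this looks like the gentlest place for it, it impairs staining, probably by attacking RNA before the probes bind. Patients could then be wrongly scored as low expressers.
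3. Hybridize, then complete AMP1, AMP2 and AMP3 with the standard washes. The finished trees can endure the bleach well enough to give countable dots.
4. Rinse briefly in PBS to remove wash buffer, and prepare a fresh bath of 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Peroxide decomposes in alkali, so the bath cannot be stored.
5. Submerge the slide flat in a transparent dish on a white lightbox for 30 minutes, so that light reaches every core. No HRP reagent or fluorophore is present yet, whereas waiting until the end could ruin the dyes.
6. Flush thoroughly with sterile deionized water and then wash buffer. Any remaining bleach could weaken the HRP that comes next.
7. Apply the HRP reagent, fluorophore and HRP blocker for one channel at a time, which keeps the signals separate.
8. Finish with the cytokeratin stain, counterstain and mounting medium, so that none of them meets the bleach.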